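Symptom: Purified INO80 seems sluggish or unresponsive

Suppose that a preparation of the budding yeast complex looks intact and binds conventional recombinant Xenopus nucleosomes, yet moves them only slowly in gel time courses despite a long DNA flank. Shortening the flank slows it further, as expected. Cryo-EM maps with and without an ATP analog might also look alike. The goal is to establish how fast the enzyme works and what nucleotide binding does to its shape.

Rebuild the nucleosomes with yeast H2A, H2B and H3. On 601 DNA with an 80 bp flank, yeast INO80 slides these roughly fiftyfold faster than Xenopus nucleosomes at 10°C, and it is also faster on them at 30°C. Xenopus nucleosomes additionally miss the structural response to ADP/BeFx. Both symptoms are therefore expected from healthy enzyme, and repurifying it will not cure them.

Take no reassurance from the flank control. Cutting the flank from 80 to 40 bp slows INO80 about a hundredfold with either histone source, so that result cannot validate a substrate for other questions.

1. Refold octamers with all three yeast histones. The H2A–H2B pair and H3 each supply about a sevenfold gain, and these multiply. Xenopus H4 can stay, because the mixed nucleosome slides within twofold of a fully yeast one.
2. Assemble the octamers on 601 DNA with an 80 bp flank.
3. Set up single-turnover reactions containing 40 nM INO80 and 10 nM nucleosomes. Include a no-ATP control to reveal any movement that does not depend on the motor.
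4. Slow the reaction enough to sample it, since at 30°C it will nearly finish within seconds. Work at 10°C, or reduce ATP from 1 mM to 80 µM. Use the same conditions for every substrate you compare.
5. Quench timed samples, separate them on a native gel, and fit the fraction repositioned against time to obtain the rate.
6. For structures, collect data on the new nucleosomes both with and without ADP/BeFx. Expect the analog to close the ATPase lobes and leave most particles without density for the Arp8 module.
7. Keep and count otherwise good particles that lack Arp8 density, because rejecting them would conceal part of the change. Report their share in each condition, and base your conclusions about speed and nucleotide response on the rebuilt substrate.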